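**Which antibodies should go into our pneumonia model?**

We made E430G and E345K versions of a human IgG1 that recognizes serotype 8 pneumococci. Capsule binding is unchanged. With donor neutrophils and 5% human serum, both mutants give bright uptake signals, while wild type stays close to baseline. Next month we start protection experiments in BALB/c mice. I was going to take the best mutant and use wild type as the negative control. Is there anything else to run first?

**Best answer:** Repeat the screen with 2.5% BALB/c serum before choosing, and treat wild type as a potentially protective antibody. It can look nearly dead with human complement yet promote phagocytosis with mouse complement, so your current data may oversell the mutants. Despite its weak reputation, mouse serum works with human neutrophils at that concentration.

Make twofold dilutions from 8 µg/mL in the mouse serum and, separately, in 2.5% IgG/IgM-depleted human serum. Opsonize your fluorescent challenge strain for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes and fix. Each serum needs antibody-free and irrelevant IgG1 wells, plus every candidate in heat-inactivated serum (56°C, 30 minutes).

Plot raw mean fluorescence and work out how many times more wild type you need to match each mutant. Pick using the mouse curves, favoring mutants that also work in human serum.

I would expect a narrower lead with the mutants still ahead, though that rests on one antibody family. Check by giving mice wild type at the mutant's dose and at triple that dose, following bacteremia and survival.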